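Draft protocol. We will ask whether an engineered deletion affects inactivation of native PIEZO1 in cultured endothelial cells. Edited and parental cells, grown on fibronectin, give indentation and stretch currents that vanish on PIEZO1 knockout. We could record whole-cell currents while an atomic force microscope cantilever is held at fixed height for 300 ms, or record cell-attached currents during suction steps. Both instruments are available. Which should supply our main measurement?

Comments. One might fear that other channels carry these currents, but their loss in the knockout answers that. The choice turns on what each instrument keeps constant. Holding a position against a material that rearranges lets the stress drain away, and whatever senses that stress quietens with it.

The cantilever would hold its height while the endothelial cell gives way. Channels would probably deactivate, making the edited cells look more like their parents than they are. This is a suspicion carried over from glass-probe work, where results already differ between laboratories.

Choose suction, because indentation can give a normal PIEZO1 decay despite a large inactivation defect. Patches adapt too, so include a test of whether closed channels can reopen.

1. Record both lines cell-attached at −60 mV, with a high-potassium bath to zero the resting potential.
2. Give 500 ms steps in 5 mmHg increments to about −80 mmHg, and locate saturation for each line.
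3. Compare peak divided by end-of-step current, averaged over three near-saturating pressures.
4. Compare rested peaks at −60 mmHg with peaks after 500 ms at −20 mmHg, adjusting these pressures if your curves require it.
5. Check for masking by indenting both lines as well, but call inactivation normal only if suction decay and availability both match the parental cells.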